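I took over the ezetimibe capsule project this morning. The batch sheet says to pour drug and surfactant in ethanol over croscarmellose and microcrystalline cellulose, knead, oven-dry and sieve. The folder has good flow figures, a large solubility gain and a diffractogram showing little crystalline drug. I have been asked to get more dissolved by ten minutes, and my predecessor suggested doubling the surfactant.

The cellulose goes into the oven wet with drug solution. That can hold release back however good the solubility and diffractogram look, and extra surfactant may not help. I'll knead the solution into croscarmellose alone, dry it, sieve it and then mix in the cellulose. That might about double early release. Since labs disagree, and drying with cellulose can also accelerate release, I need my own ranking. I'll compare ten-minute dissolution against a dry blend and against the old process at identical composition and sieve cut.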